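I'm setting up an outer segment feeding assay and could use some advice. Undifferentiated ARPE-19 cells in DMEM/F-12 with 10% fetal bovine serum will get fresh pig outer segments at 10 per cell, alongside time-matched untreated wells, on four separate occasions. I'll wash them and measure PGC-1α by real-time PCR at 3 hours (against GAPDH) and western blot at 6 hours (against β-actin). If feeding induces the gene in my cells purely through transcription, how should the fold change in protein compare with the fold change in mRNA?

Protein follows mRNA with a lag set by the protein's half-life. If translation per transcript and degradation stay constant, a sustained mRNA rise eventually produces the same fold rise in protein. PGC-1α turns over quickly, with a half-life of roughly a few hours or less, so six hours allows considerable catching up. Undifferentiated ARPE-19 cells might respond differently from native epithelium, but you are comparing two measurements within the same cells, so that does not affect the prediction.

Expect a protein fold change similar to or somewhat smaller than the mRNA's, provided your three-hour sample is representative of the induction. A sustained threefold mRNA rise would give roughly two- to threefold in protein.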